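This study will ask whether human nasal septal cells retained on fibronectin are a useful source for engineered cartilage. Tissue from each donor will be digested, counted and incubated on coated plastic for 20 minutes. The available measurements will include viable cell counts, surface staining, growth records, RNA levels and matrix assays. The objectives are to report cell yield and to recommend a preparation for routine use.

Capacity will be based on 55% attachment, with a planning range of 35–70%. Articular rates and progenitor markers will not be used, because they greatly underpredict septal binding. Yield will be calculated as (input − cells in supernatant and washes) ÷ input and verified microscopically, since handling losses bias it upward.

Every donor will contribute attached, unattached and unsorted cultures, which will be compared within donor at a common passage. Without these controls, changes caused by culture could be credited to fibronectin.

The primary outcome will be glycosaminoglycan content after 21 days in alginate, supported by matrix staining. Superiority of attached over unsorted cells has not been shown and will not be assumed. Growth and standard stem cell markers are expected to be similar across the cultured groups. Markers will also be measured before culture, and later positivity will not count as enrichment.

Type I and II collagen expression and bone, fat and cartilage differentiation will be analysed without a predicted direction, given conflicting evidence on collagens and unattached cell multipotency.

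Because support is limited and other laboratories' findings vary, these expectations will be checked across several donors. Unsorted digest will be recommended unless attachment gives a reproducible benefit.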